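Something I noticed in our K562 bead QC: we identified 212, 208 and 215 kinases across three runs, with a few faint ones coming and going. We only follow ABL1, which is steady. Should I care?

No. Counts of 212, 208 and 215 are very consistent, and faint kinases near the detection limit normally come and go between runs. With ABL1 steady, carry on as you are. I'd only look again if the total fell well below its usual range or ABL1 itself began to drift.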